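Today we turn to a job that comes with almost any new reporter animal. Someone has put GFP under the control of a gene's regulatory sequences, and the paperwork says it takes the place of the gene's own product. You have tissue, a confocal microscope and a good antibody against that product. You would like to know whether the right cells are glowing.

Most people co-stain and count overlap, which becomes circular if GFP carries a leftover native fragment that the antibody binds. Even the wrong cells will pass. So check where the stain sits, using nontransgenic tissue for comparison. A nuclear protein apparently following GFP into the cytoplasm should worry you. Sequence the real junction, translate it, and stain cells expressing any fusion you find. If they react, judge the line independently, perhaps with an in situ probe against native RNA absent from the transgene transcript. The reporter may still prove perfectly useful.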